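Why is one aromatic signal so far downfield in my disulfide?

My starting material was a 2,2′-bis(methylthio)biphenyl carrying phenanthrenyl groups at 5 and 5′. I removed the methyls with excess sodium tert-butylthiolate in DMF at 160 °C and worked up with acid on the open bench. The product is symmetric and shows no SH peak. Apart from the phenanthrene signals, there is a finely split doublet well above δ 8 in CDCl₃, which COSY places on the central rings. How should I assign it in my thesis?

Writing this up as the disulfide could put one sulfur too many in your formula, an error of 32 mass units. Hot thiolate can convert this kind of biaryl into a dibenzothiophene, which would also be symmetric and show no SH. Your doublet fits the protons ortho to the central bond, which become deshielded bay protons when the core turns planar. In a comparably substituted, twisted disulfide, they should lie further upfield.

Settle the formula by high-resolution mass spectrometry with a soft source. Subtract 62.019 from the starting mass for the dibenzothiophene, 30.047 for the disulfide and 28.031 for the dithiol. If sulfur might be lost in the instrument, get a sulfur analysis of the solid.

You can also try borohydride, which should reduce a disulfide but leave the dibenzothiophene alone. For firm proof, borylate 2,8-dibromodibenzothiophene, attach your aryl groups by Suzuki coupling and compare spectra. This closure has little precedent, so let those measurements decide what goes in the thesis.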